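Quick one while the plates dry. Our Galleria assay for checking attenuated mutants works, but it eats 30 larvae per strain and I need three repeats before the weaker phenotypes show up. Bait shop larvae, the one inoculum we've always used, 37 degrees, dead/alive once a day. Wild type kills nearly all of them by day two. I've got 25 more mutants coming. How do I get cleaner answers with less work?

Your inoculum is probably too high, so weakly attenuated mutants still kill nearly everything and daily checks miss the delay. Run one wild-type titration with four or five tenfold dilutions and ten larvae each, then pick a dose that kills about 60 to 80 percent over three to four days. Include a known attenuated mutant to check that it separates.

Next, replace the bait shop larvae with research-grade or home-reared ones, since variable age, storage and antibiotic exposure add noise. Use unmarked cream larvae of about 250 to 300 mg within a week, randomize them, inject a consistent 10 µl, and plate each inoculum. If you can't change supplier, weigh them and use one batch per run.

Stay at 37 degrees, but check two or three times daily while deaths are happening. Score movement and melanization blind, and compare whole survival curves. One larva per well in 12-well plates makes this quick.

Screen the 25 mutants in batches at 10 to 15 larvae each, with wild type, the attenuated control and buffer in every run. That will catch strong phenotypes, so save three full repeats for hits and borderline cases. For subtle ones, compete a marked mutant 1:1 against wild type in eight to ten larvae, though wild type can mask defects in secreted factors. Run growth curves at 37 degrees first to flag simple slow growers.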